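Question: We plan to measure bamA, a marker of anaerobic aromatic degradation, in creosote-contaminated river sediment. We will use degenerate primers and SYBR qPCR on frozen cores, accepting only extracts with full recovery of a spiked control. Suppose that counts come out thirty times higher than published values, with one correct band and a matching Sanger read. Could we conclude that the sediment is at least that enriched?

Best answer: Inhibition by humic substances is the usual objection, but your spike requirement deals with it.

Look instead at how little separates your target from everything else in the tube. When unlike molecules migrate alike, people see one species and give it the name they anticipated. In work on four-stranded DNA structures, slow bands get labelled as assemblies of several molecules, although one molecule folded on itself can run there too.

Your band could likewise hold unrelated genes, each too rare to disturb the Sanger trace but together adding substantial fluorescence. Some of your thirtyfold excess could be theirs.

So "at least" is unjustified. Broad assA and bssA assays in groundwater can pass both checks with most sequence types unverified, which is reason to suspect inflation in yours, though it doesn't prove it. Run comparable uncontaminated sediment from the same river, and deep-sequence high, low and background products. Identify the reads against a general database. Real enrichment should remain visible against your own background after you discount each count by its share of non-target reads.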